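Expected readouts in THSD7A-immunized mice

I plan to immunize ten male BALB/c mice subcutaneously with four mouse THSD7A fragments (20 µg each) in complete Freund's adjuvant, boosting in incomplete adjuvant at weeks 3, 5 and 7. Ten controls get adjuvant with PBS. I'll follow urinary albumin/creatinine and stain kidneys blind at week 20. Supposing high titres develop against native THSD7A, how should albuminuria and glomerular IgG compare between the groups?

Mouse podocytes express THSD7A on their foot processes, where circulating IgG can reach it after crossing the glomerular basement membrane. Antibodies that recognise the native protein should therefore bind in place, build subepithelial deposits and disturb the slit diaphragm, with complement potentially adding to the injury. Twenty weeks allows ample time for this once titres are high.

Could repeated protein injections in strong adjuvant produce the same readouts through circulating immune complexes? Both groups receive the adjuvant, so its own effects are covered, although the PBS controls lack the protein load. That load is small, however, at 80 µg per dose on four occasions, released slowly from a subcutaneous depot and ending 13 weeks before the kidneys are collected. Chronic serum sickness generally requires much larger, frequent systemic doses. Any incidental trapping here should be slight and mainly mesangial, which would explain neither diffuse capillary-wall staining nor heavy albuminuria. It is very unlikely to rival high-titre antibody binding an accessible podocyte antigen.

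The immunized mice should therefore develop clearly higher albumin/creatinine ratios than controls, rising over the weeks after antibodies appear and persisting to week 20. Severity will vary between animals, and the strongest responders may become nephrotic. Their glomeruli should show bright granular IgG along the capillary walls, in a subepithelial position and colocalising with THSD7A. Controls should stay near baseline albumin excretion, with no capillary-wall deposits and at most the faint mesangial IgG common in mice.

Expect marked albuminuria and a membranous pattern of glomerular IgG in the THSD7A group, and neither in the controls.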